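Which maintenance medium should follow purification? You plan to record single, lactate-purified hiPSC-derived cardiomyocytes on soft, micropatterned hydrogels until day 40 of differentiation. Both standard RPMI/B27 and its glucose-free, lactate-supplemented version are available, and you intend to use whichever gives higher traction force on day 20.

Day 20 is too early to choose. Cells returned to glucose can start larger and stronger, then weaken and drop out sooner than cells kept in lactate. Outcomes differ among labs, so test your own cells. Split one batch between the media and follow about 100 cells in each on days 20, 30 and 40, paced at 1 Hz. Count the cells still measurable, because losses can distort average force. Keep glucose if it does as well or better. If lactate better preserves force and retention, confirm that in another batch and stay in lactate.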